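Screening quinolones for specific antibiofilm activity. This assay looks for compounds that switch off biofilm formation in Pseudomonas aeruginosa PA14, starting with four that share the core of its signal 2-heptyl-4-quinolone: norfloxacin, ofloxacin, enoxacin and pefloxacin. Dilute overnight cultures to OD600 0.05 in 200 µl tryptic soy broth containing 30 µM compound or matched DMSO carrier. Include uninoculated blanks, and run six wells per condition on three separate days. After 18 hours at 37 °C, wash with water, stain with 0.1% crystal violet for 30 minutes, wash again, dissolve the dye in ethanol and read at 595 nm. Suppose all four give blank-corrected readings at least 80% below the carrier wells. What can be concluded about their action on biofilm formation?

Crystal violet measures attached biomass, and it works as a test of biofilm regulation when the bacteria grow equally well in every well. That holds for the material it suits, such as attachment mutants or compounds that leave growth alone. Your four compounds share a core with the signal, but they are also fluoroquinolone antibiotics that poison gyrase and topoisomerase IV.

The question is whether the dose is low enough to spare growth. Here 30 µM is about 10 µg/ml, whereas their MICs against susceptible P. aeruginosa are roughly 0.5 to 4 µg/ml. Your fairly heavy inoculum is unlikely to close that gap. Because the drugs are present from the start, I would expect little growth and therefore little biofilm. Neither blanks nor carrier wells separate this from a specific effect, and washing discards the evidence.

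You could conclude only that less biomass accumulated, most likely through growth inhibition or killing. The result would not show that biofilm formation or quinolone signalling was switched off. Measure MICs in this broth at this inoculum, then test a dilution series well below them, with growth curves, OD600 before washing and viable counts. Only reduced biofilm with intact growth would support specific activity, and subinhibitory doses may instead increase it.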